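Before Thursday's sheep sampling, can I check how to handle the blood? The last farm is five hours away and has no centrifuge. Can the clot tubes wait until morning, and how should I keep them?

Yes, assuming this is for routine antibody testing, clot tubes will be fine overnight. Antibodies are stable, and the main risk is hemolysis from heat, freezing or rough handling.

1. Fill the tubes gently. If you use a syringe, remove the needle before transferring blood into an opened tube.
2. Stand them upright in the shade at roughly room temperature for 30 to 60 minutes, since immediate chilling slows clotting.
3. Move them to a cool box at about 4 to 8 °C. Put a towel or cardboard between the tubes and ice packs so that none freeze, and wedge the rack for the drive.
4. Refrigerate them upright when you get back. Never freeze blood on the clot.
5. In the morning, spin at 1,000 to 1,500 g for 10 minutes, starting with the earliest farm, and transfer the serum to labeled tubes. It will keep for up to a week refrigerated, or longer at −20 °C.

Biochemistry is less forgiving. Glucose, potassium, phosphate and some enzymes change while serum sits on cells, so for those, arrange a spin within about two hours at a nearby veterinary practice, or use fluoride tubes for glucose.

Take spare ice packs in a second, closed box, because the working one warms up as you open it at each farm.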